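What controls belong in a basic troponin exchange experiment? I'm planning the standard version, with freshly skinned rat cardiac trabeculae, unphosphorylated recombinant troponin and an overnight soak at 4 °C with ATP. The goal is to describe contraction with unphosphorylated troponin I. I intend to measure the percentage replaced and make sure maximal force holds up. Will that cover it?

You also need to measure phosphorylation, because percentage replacement won't predict it. Replacing 70% of troponin I that carries 1.8 mol Pi/mol should leave about 0.5, but expect nearer 0.9. One possible reason is that the tissue's own kinases act on the new protein during exchange or later handling.

Blot for troponin I on a Phos-tag gel, loading recombinant protein and tissue from before exchange, after exchange and after a simulated experiment. Phosphate per molecule is (1P + 2 × 2P)/(0P + 1P + 2P), using band intensities. If it falls to a low level and stays there, carry on.

Otherwise, or without a blot, use lambda phosphatase as your last treatment before measuring. Rinse the mounted trabecula three times in rigor buffer and three times in rigor buffer with 1 mM MnCl₂ instead of EGTA. Add 3,000 units/mL enzyme in the latter for one hour at room temperature. This largely dephosphorylates troponin I and also acts on myosin-binding protein C. After three ten-minute washes in relaxing solution, measure at about 2.1 μm sarcomere length and blot again.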